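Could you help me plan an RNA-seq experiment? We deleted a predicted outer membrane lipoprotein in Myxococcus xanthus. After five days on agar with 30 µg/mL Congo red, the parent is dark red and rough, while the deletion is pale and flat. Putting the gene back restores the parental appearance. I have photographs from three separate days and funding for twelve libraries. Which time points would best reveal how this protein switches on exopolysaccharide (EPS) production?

A red spot develops when cells survive on the dye, multiply and make material that binds it. A failure at any stage can leave it pale. At 30 µg/mL, Congo red can inhibit envelope mutants, and restoring the gene would restore dye resistance too. Your libraries could therefore go toward explaining an EPS defect that does not exist. Settle that first.

1. Spot the parent, deletion, complemented strain and a known EPS-deficient strain on matched agar with and without Congo red. After five days at 33°C, record growth and color separately.

2. Count survivors, since a crowded spot can hide substantial losses. Plate tenfold dilutions in triplicate on 1.5% agar with and without dye. For each strain, divide colony-forming units per mL with dye by those without. This is its plating efficiency. The parent's efficiency divided by the deletion's gives fold sensitivity.

3. Stain independently on separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue. Require comparable growth and a poorly stained negative control, and reduce any dye that inhibits growth.

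4. If the deletion is sensitive, compare its susceptibility to vancomycin, rifampin and ampicillin with the parent's. Increased sensitivity to only the first two supports a leaky outer membrane.

Let these results direct the sequencing. If several stains are weaker despite comparable growth, sample dye-free cultures before and during the period when the strains diverge in staining. If survival drops but both alternative stains look normal, you have Congo red sensitivity with no detectable EPS defect, and envelope maintenance is the better subject for your libraries. If both defects appear, expression changes could reflect either one.

Evidence on how often dye sensitivity misleads is thin, so rely on your own counts. Unaffected growth and plating efficiency would make toxicity unlikely. Remember also that plate stains can miss modest EPS changes.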